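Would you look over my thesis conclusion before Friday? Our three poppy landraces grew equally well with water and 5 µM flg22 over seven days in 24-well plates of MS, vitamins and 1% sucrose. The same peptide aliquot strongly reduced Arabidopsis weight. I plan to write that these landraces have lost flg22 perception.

That sentence could label responsive plants as insensitive. The sucrose Arabidopsis tolerates can obscure inhibition in poppy, so your control vouches only for the aliquot. Hold the claim and rerun without sucrose, alongside your current medium, changing nothing else. Use eight or more seedlings per treatment, and repeat independently. Express inhibition as 100 × (1 − mean treated weight / mean mock weight), keeping landraces, media and runs separate. If inhibition emerges without sugar, describe your original result as medium-dependent. Otherwise, test the reactive oxygen burst in leaf discs before suggesting lost perception.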